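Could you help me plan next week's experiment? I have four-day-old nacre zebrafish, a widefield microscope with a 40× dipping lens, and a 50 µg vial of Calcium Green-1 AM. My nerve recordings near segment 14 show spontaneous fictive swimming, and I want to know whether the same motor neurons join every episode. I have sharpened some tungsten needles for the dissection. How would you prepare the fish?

Use those needles on skin alone, peeling both sides around segment 14 under tricaine. Digging toward the nerves could destroy your recording and the axons that probably carry dye inward.

Add 20 µL Pluronic F-127:DMSO (1:4) to your vial and dilute fiftyfold with Ringer's. Leave this on the undamaged muscle for fully sixty minutes, shielded from light, then rinse.

Around 85% of motor neurons there should fill, sensory neurons barely will, and roughly one labeled cell in twenty will be off target. That rests on sparse Rhod-2 evidence, so borrow fish with GFP motor neurons and check with Rhod-2.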